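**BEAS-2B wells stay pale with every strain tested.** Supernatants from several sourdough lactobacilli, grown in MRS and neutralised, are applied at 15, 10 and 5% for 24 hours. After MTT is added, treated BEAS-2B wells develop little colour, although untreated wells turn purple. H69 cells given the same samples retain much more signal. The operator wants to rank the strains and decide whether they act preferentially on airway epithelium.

**Likely cause.** The whole series probably exceeds what BEAS-2B can bear of the growth broth. Expect MRS alone to remove half the signal at approximately 3%, compared with approximately 30% in H69. A range suited to one line can thus be useless for the other.

**What will not help.** Further pH adjustment leaves this toxicity in place. Normalising to broth at the present doses gives unstable ratios of tiny readings, so any strain ranking would be unreliable.

**Remedy.**

1. Set up both lines again with the same medium, cell number and exposure, adding uninoculated, pH-matched MRS as a sample in its own right.

2. Combine 80 µL of it with 1,920 µL of cell medium. Make six successive dilutions of 1 mL plus 1 mL, ending at 0.0625%. Treat each supernatant likewise. For H69, also go up towards 40%.

3. Score every well as 100 × (treated − blank)/(untreated − blank). A fall of 30% or more counts as cytotoxic.

4. Accept only concentrations at which broth scores about 90 or above. Be prepared for the BEAS-2B cutoff to be a fraction of 1%.

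5. At accepted concentrations, divide each supernatant score by its broth score. Graph the undivided scores as well. A strain that tracks the broth curve has shown no toxicity of its own.

6. Judge airway preference at a concentration accepted for both lines. With complete curves, you can instead compare each line's broth IC50 divided by its supernatant IC50, with confidence intervals. The IC50 is the dose that halves the signal.

**If accepted doses are too weak.** Dilute the 10 kDa retentate in RPMI, which sacrifices small metabolites. Expect the filtrate to stay about as harmful as broth.

**Limits.** Evidence covers only two lines, and the responsible ingredient is unknown. Repeat the titration whenever cells, broth or exposure time change.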